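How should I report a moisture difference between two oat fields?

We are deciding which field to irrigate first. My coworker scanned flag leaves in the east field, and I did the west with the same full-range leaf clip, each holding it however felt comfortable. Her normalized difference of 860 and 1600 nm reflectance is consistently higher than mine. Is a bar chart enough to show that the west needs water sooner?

You could water the wrong field if her grip sampled undersides and yours sampled tops. In wheat, undersides are brighter at 860 nm and dimmer at 1600 nm, which mimics extra moisture. That is probably a structural or compositional effect, because the strongest water bands lean the other way.

Oats need their own check. Rescan leaves on both surfaces in both fields, test the within-leaf index differences, and compare fields on matching surfaces. Alternatively, estimate equivalent water thickness with the PROSPECT model, after confirming that flipping a leaf leaves it unchanged.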